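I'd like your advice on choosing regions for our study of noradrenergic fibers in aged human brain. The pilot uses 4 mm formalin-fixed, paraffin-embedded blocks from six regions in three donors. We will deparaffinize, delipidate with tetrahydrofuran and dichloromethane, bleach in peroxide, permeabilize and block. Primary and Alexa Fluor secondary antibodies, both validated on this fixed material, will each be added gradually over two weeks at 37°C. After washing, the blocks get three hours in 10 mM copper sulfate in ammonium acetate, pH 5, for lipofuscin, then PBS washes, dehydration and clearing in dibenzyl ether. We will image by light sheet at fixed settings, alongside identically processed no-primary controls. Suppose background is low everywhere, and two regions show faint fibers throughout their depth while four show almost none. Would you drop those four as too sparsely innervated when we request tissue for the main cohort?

The faintness of the fibers in your best regions matters, because it suggests that the whole comparison sits close to the detection threshold. Sparse innervation should mean fewer fibers, but each surviving axon need not be dim.

Poor antibody penetration, or consumption of antibody near the surface, would usually leave a bright rim and an empty center. Fibers throughout the depth argue against that, at least in those two regions. Validation on this fixed material makes wholesale epitope loss less likely, and the peroxide comes before the fluorophores, so it cannot have bleached them.

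The copper comes after them. Copper sulfate suppresses lipofuscin fluorescence, but it can also reduce the fluorescence of antibody labels, although results differ between labs and some find little loss. At 10 mM, it outnumbers even a micromolar concentration of bound dye ten thousand times. A small ion can diffuse the two millimeters to the block's center in an hour to a few hours, so your treatment could reach fibers at every depth. How much signal is lost depends on the dye and on how much copper the washes remove, and I would not assume full recovery. Your no-primary controls cannot tell you, since they contain no specific signal to lose. Low background with uniformly faint fibers is just what excessive quenching would produce.

If that has happened, thick or strongly labeled axons could remain visible while fine ones disappear. A region richly supplied with fine fibers would then look almost empty, and fixed imaging settings would reproduce the error in all three donors. You would be choosing regions by how well their signal survived processing. Noradrenergic innervation does vary regionally and can decline with age, so the four may truly be sparse, but this pilot cannot establish it.

I would keep all six in the request for now. Before excluding any, stain adjacent pieces from each region with and without the copper step, and image them identically, distinguishing continuous fibers from granular lipofuscin by shape. Drop a region only if it remains sparse without copper while the positive regions stain clearly.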